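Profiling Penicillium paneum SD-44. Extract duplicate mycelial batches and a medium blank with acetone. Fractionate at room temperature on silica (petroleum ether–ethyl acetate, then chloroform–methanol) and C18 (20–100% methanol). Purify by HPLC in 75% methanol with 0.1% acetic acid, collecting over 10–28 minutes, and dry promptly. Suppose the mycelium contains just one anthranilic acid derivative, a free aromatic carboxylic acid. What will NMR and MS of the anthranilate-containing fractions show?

Silica and C18 separate by polarity and normally leave aromatic acids intact. Methanol can esterify a carboxyl group, but that generally needs strong acid and heat or prolonged exposure. Anthranilic acids esterify sluggishly, so brief contact with 0.1% acetic acid at room temperature, followed by prompt drying, should produce negligible methyl ester.

Both batches should therefore yield the same single derivative as the free acid, absent from the medium blank. MS should give one molecular formula, typically as [M−H]⁻ or [M+H]⁺, often with fragments from loss of CO₂ or water. NMR should show one set of anthranilate ring signals and a carboxyl carbon near 170 ppm, with no added methyl ester singlet.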